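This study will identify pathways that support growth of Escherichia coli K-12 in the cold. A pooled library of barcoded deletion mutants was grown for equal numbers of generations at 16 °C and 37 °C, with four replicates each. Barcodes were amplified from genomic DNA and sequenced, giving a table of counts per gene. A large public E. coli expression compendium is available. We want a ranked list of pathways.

Barcode counts arise as mutants multiply or fall behind, so their fold changes measure relative fitness. In RNA-seq, fold changes partly reflect how widely each gene's expression habitually varies, and that plasticity is worth regressing out before seeking unusual pathway responses. Our counts come from genomic DNA and measure strain abundance, so the expression compendium has no corrective role. We will normalize counts, estimate cold-versus-warm log2 fold changes, and run ordinary preranked enrichment with multiple-testing correction. Leading candidates will be checked by growing the individual mutants at both temperatures.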